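Anyone doing pulldowns would assume that deleting a binding domain recovers less partner. With talin, a protein that folds back on itself, it can recover more, possibly because the deletion opens up other sites.

I also read about displaying receptors on yeast. Keeping a short hydrophobic stretch beside the fold can wreck display, probably through aggregation, and trimming it helps, sometimes only partly. Both times, retained sequence holds back what the rest can do.

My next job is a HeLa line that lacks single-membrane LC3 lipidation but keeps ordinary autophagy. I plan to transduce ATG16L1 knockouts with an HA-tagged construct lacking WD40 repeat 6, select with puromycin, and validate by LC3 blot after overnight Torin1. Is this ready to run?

I'd be keeping most of a structure and trusting it to be inert, when retained pieces can suppress their neighbours. My broken propeller could be the hydrophobic stretch, costing me both pathways.

A single-repeat deletion can all but eliminate canonical lipidation, and can stop FIP200 binding with its site still present. The cause is unproven. Trimming further won't fully solve this: whole-domain deletion does less damage, but can delay induction by hours and depress basal turnover, which my overnight blot could miss.

So I'll use K490A, which spares Torin1-induced lipidation. Reports conflict, so I'll check it beside both deletions, knockout and full-length rescue at matched expression. I'll sample from 0 to 24 hours, including 1 and 3, with and without bafilomycin, and assay basal protein degradation separately.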